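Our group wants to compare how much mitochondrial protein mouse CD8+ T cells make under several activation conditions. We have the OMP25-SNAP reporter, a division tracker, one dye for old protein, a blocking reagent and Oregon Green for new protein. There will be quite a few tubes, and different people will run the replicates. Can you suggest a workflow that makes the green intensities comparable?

Most people would start by giving every tube exactly the same 30-minute warm washout. Unfortunately, equal time does not mean equal loss. Almost all these cells label at first, but autophagy begins lowering the signal within 30 to 60 minutes and leaves a distinct dim subset by around two hours. A condition that favors rapid clearance will therefore seem to make less protein.

Have everyone standardize on an immediate reading instead.

First, stagger the tubes in batches small enough to acquire without a queue. Include tag-negative and freshly blocked controls. Once old labeling, blocking and synthesis are complete, incubate for 30 minutes at 37°C in 5 µM SNAP-Cell Oregon Green.

Next, perform two or three prompt washes with cold buffer, spinning five minutes at 4°C. Reserve cells for the chase, put the rest on ice and measure them right away. Any indispensable stain should be brief and chilled.

Send the reserved cells directly back to 37°C in either 20 nM bafilomycin A or vehicle, for measurement 30, 60 and 120 minutes later. Treat another aliquot with 1 µM CCCP for two hours as a positive control for signal loss.

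Then analyze matched division and old-label gates, because cells with little old protein lose new label most quickly. Define S(t) as each gate's median minus that of tag-negative cells from the same time point. Compare conditions on S(0), the closest available estimate of synthesis, and report S(t)/S(0) as retention. Dimming that develops in the chase and is lessened by bafilomycin indicates clearance. The drug may only slow it.

Finally, inspect the controls in every run, as this cold workflow is based on reasoning and has not been formally optimized. If reporter cells do not clearly exceed them initially, increase washing or decrease dye. Should warming prove unavoidable, minimize it and establish that the subsets retain signal similarly.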